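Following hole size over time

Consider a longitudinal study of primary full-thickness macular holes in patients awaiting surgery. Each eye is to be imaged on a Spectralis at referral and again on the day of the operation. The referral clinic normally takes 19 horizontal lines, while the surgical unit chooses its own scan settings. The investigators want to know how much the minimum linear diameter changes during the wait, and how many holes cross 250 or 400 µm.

The most important decision is to fix the scan pattern for both visits. A 19-line horizontal raster sizes these holes about 50 µm smaller, on average, than a radial scan. If referral images are horizontal and surgical images are radial, that difference will appear as growth, and about one hole in five could change group with no enlargement at all. The likely explanation is that the raster's lines miss the hole's longest axis or its center.

Write a single radial procedure for both sites.

1. At each visit, place 24 radial sections on the center of the hole manually. If the gaze wanders, try giving the fellow eye a fixation target.
2. Inspect the centering before the patient leaves, and replace any scan that is off the hole's center.
3. Identify the section showing the greatest hole width at that visit.
4. Measure the least distance between the walls in that section, along a line parallel to the pigment epithelium. Keep clear of any operculum, and use one display setting, such as 1:1 µm, throughout.
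5. Save the diameter together with its date, reader and scan mode.
6. Subtract the referral diameter from the diameter on the day of surgery, and note any crossing of 250 or 400 µm.

Where possible, give both visits to the same experienced reader, masked to their order. Different readers can be as much as 60 to 80 µm apart in either mode, which could hide or mimic a modest change.

Some patients may enter with only a horizontal referral scan. Adding a constant will not reliably convert it, since the gap between modes varies widely among eyes and a fixed correction is unvalidated. Repeat the same raster on the day of surgery for those patients, report their horizontal changes separately, and base the main growth estimate on eyes with radial scans at both visits.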